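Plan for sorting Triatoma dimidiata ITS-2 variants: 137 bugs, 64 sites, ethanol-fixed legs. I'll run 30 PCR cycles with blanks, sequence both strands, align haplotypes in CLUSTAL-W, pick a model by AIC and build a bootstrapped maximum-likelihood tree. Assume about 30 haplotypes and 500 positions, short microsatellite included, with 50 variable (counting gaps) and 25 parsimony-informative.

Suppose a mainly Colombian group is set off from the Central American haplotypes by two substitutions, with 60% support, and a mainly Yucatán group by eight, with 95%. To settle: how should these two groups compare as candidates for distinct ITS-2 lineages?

The sequence begins as many ribosomal repeats in each leg. Ethanol preserves a target this short well, but PCR and direct sequencing report mainly the dominant repeat, leaving rare variants behind. This would matter if bugs carried substantial amounts of both groups' sequences. Concerted evolution usually keeps repeats similar, and a substantial mixture should show as double peaks or overlapping traces. Polymerase errors over 30 cycles are scattered among molecules and are very unlikely to create shared substitutions in the consensus reads.

Collapsing reads into haplotypes discards their frequencies but keeps the distinguishing sites. Alignment then turns microsatellite length differences into gaps, whose uncertain placement can create apparent substitutions. One misplaced column could remove half the Colombian evidence, whereas most of eight would have to be wrong to erase the Yucatán branch. Checking whether these sites lie outside the repeat addresses that risk.

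Ordinary likelihood models next treat gaps as missing data, so some of the 50 variable positions contribute no grouping signal. A Colombian indel could be lost here. However, several adjacent gaps may represent one event, and repeat lengths readily recur, so microsatellite differences are unlikely to make up a deficit of six substitutions.

Finally, the bootstrap resamples columns. Two particular sites are both omitted in roughly 14% of replicates, while eight are almost never all omitted. Support of 60% therefore fits a thin signal with some conflict, and 95% fits a much more robust one.

The Yucatán group is clearly the stronger candidate for a distinct ITS-2 lineage. The Colombian group is a tentative, shallow geographic cluster whose separation remains unresolved. Species status for either would need evidence beyond this locus.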